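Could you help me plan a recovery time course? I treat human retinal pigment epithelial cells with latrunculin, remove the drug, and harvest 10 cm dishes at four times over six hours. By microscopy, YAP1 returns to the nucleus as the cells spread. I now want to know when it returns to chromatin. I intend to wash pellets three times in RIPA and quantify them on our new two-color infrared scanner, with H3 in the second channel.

The most important change is to crosslink each dish before lysis. RIPA can strip indirectly bound YAP1 while leaving H3, so you could get a flat curve with perfect loading controls. Ordinary fractionation checked against microscopy would do for nuclear entry. Harsh washes, or a soluble signal from visibly nuclear YAP1, call for DSP, a cell-permeable crosslinker that reduction cleaves.

Keep reductants out until step 6.

1. Rinse off the medium, whose amines consume DSP. Add 6 mL PBS with 1 mM DSP, freshly diluted from DMSO, for 30 minutes at room temperature. This incubation limits your time resolution.
2. Add 180 µL of 1 M Tris pH 8.0, wait 15 minutes, and rinse three times in PBS.
3. Lyse in 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus protease inhibitors and RNase.
4. Centrifuge at 15,000 × g for 10 minutes at 4°C.
5. Give the pellet five 400 µL PBS rinses, because guanidine precipitates SDS. Resuspend in PBS and collect at 10,000 × g for 2 minutes.
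6. Sonicate briefly in LDS buffer with DTT, heat at 70°C for 10 minutes, and load equal cell equivalents.

An insoluble protein is not necessarily on chromatin. For better specificity, sonicate an unreduced, washed pellet in 100 µL guanidine-free lysis buffer. Digest for 30 minutes at 37°C with 2 mM CaCl₂ and micrococcal nuclease, titrated by DNA release on a gel. Spin at 20,000 × g for 30 minutes and blot both fractions. Expect about half the YAP1 to be released. Read H3 in the pellets, where it remains.

Labs disagree about washout for reasons nobody knows, and the evidence is largely qualitative. Pilot your first and last time points with and without DSP, confirm that actin is depleted, and compare the trend with your images.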